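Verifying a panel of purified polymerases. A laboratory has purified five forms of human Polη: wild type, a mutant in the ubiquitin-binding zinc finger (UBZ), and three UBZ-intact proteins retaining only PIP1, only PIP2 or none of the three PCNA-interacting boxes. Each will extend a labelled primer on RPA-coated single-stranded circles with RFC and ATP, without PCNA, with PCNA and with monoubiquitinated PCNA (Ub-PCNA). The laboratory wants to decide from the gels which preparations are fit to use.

Begin by writing down predictions, because losing clamp binding does not make this polymerase indifferent to the clamp. Loaded PCNA appears to obstruct the primer end. PIP1 or PIP3, near the catalytic domain, can overcome the obstacle, but the C-terminal PIP2 cannot do so alone. The UBZ gives stimulation only when at least one PIP box remains. Expecting the triple mutant to be unchanged by PCNA, or partly rescued by Ub-PCNA, would therefore reject good protein.

| Protein | PCNA versus none | Ub-PCNA versus none |
|---|---|---|
| Wild type | Higher | Higher still |
| UBZ mutant | Higher | No gain over PCNA |
| PIP1 only | Marginally higher | Higher |
| PIP2 only | Lower | Slightly higher |
| No PIP boxes | Lower | Lower |

1. Start with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and, where included, 20 nM PCNA trimer. Use 50 mM NaCl and 10 mM magnesium chloride, with ATP and dNTPs, for 10 minutes at 30°C.
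2. Make sure the no-PCNA products are plentiful enough for a fall to be visible.
3. Measure the fraction of primers extended beyond one fixed length. Calculate R = fraction with clamp ÷ fraction without clamp for each protein.
4. Judge catalytic activity only from the no-PCNA lane, against a reference preparation.
5. Confirm loading by checking that wild type gives R above one with the same reagents.
6. Accept the triple mutant when basal activity is normal and both ratios are below one. If its lanes are equal, examine loading and signal saturation. If it is stimulated, suspect a mix-up or contaminating polymerase.
7. Omit RFC to test whether the decrease depends on loading.

These predictions have only limited, qualitative support, and the mechanism is inferred. Derive cutoffs from replicate verified preparations, and recheck the pattern if you change protein ratios or use linear DNA, from which PCNA can slide off.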